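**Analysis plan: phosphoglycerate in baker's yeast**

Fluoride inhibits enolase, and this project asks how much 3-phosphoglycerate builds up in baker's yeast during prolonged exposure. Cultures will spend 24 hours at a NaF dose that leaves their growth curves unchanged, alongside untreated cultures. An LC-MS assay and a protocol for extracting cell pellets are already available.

We will assay medium and wash alongside each pellet, sum the recovery-corrected amounts, and divide by dry weight. Pellets alone could understate accumulation, because neither charge nor normal growth guarantees retention. In *Pseudomonas putida*, fluoride can damage membranes without slowing growth, and the charged product 5′-FDRP ends up mostly outside, through either leakage or export.

That pattern may not extend to yeast or phosphoglycerate. We will therefore report each fraction separately and compare propidium iodide staining among NaF-treated, equimolar NaCl-treated, and untreated cells.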